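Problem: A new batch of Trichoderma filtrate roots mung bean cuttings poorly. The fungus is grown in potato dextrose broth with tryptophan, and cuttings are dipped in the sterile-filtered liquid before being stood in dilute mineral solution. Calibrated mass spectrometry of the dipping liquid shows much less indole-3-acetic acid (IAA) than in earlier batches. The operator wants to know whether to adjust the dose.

The usual approach is to trust the broth measurement, which misleads when it is used to predict what a live fungus makes in dilute plant medium. There, even established producers may yield no detectable IAA. Here, however, the cuttings receive sterile filtrate, so no producing fungus reaches the mineral solution, and the liquid measured is the liquid applied. Use the reading as it stands. Bring a portion up to the earlier IAA concentration and compare rooting with unadjusted filtrate and uninoculated broth. If rooting recovers, adjust the remaining batch.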